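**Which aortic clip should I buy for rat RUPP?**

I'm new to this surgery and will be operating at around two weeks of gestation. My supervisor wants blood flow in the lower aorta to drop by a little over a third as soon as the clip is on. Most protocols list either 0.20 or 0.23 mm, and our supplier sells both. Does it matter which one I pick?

**Best answer:** Both are far too tight for that goal. People associate them with a 40% reduction, but even the wider one leaves only about a seventh of aortic flow right after placement.

Begin around 0.43 mm instead. That figure is an older estimate, so test it in a few dams with a flow probe downstream of the clip and anesthesia held constant. Your percentage drop is 100 × (1 − post-clip flow / pre-clip flow). Nudge the opening wider or narrower until you reach 35–40%. Measure blood pressure too, since the usual hypertension may not follow.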